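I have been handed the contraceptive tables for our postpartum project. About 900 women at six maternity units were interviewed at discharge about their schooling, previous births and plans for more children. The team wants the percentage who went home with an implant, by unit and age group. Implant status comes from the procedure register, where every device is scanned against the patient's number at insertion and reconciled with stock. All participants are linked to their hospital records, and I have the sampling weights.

Ordinarily I would tabulate the use variable as it stands, which can undercount if it holds only what women volunteer to an open question. Naming each method uncovers substantial modern use, and in some places reports of implants and injectables double. Modern gains can rival traditional gains when every method counts, and tend to exceed them when only the most effective one counts. Evidence across settings is mixed, so with self-reports I would check by piloting prompts and comparing answers before and after.

But where does my variable come from? It comes from a scan at insertion. Nobody had to remember an implant, regard it as current use or choose to disclose it. The interviews supply only background characteristics, so there is no omitted answer for a prompt to recover.

I will do the ordinary calculation. For each unit and age group, I will divide the summed weights of women discharged with an implant by the summed weights of all participants in that group, then add confidence intervals that reflect the sampling design.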